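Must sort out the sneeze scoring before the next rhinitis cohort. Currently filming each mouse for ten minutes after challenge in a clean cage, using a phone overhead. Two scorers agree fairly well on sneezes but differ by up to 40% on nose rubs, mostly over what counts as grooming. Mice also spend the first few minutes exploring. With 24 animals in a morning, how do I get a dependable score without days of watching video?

I'd make sneezes the primary outcome, since your scorers already agree on them, and score nose rubs as a secondary outcome under a tighter definition.

1. Habituate each mouse to its recording cage for 10 to 15 minutes before challenge, and briefly on the preceding two days. Return it to that same cage after dosing. This reduces exploration without discarding the first minutes, when much of the response occurs.

2. Film four mice at once in clear, bedding-free cages with opaque dividers. Use a side view at 60 frames per second, with a mirror behind, because overhead filming hides the paws. Stagger dosing by a minute and time each mouse from its own challenge. Six rounds take about three hours, with treatments balanced across rounds.

3. Count rubbing in bouts. A workable rule is one or more forepaw strokes confined to the snout, with a one-second pause ending the bout. Exclude any sequence that continues over the ears or into body licking.

4. Have both scorers settle the rules on a few old clips, then independently score six to eight new ones. Aim for an absolute-agreement intraclass correlation above 0.8, and keep the disputed examples as a reference.

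5. Score coded videos in BORIS, which is free, with one key per behaviour. One person scores everything and the other checks a random quarter. That is four hours of viewing plus one for checking, so about a working day with pauses.

To cut it further, use your existing videos to see whether the first five minutes separate the groups as well as all ten. If so, fix that window before the cohort starts. Audio peaks can also speed up finding sneezes, but only with mice recorded separately and after checking against video.

Include saline-challenged controls, because nasal liquid alone provokes rubbing. If agreement on rubs stays poor, use total time spent face grooming, which is less specific but avoids the disputed distinction.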